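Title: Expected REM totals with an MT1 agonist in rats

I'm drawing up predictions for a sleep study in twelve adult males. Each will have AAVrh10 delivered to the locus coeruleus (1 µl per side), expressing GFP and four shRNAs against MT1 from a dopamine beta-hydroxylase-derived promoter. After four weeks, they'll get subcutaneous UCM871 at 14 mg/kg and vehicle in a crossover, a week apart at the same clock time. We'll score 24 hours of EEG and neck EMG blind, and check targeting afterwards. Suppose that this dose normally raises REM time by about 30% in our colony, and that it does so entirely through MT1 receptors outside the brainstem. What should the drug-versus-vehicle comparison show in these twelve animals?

Each rat carries the same knockdown on its drug and vehicle days, so the comparison depends on whether the vector alters the response to UCM871. On the stated supposition, the receptors responsible lie outside the brainstem, away from the intended target.

One concern is that AAVrh10 could spread or travel along axons and silence MT1 in those distant cells. Erasing the response would require substantial knockdown there. A local pontine injection should deliver comparatively little vector to them, and the dopamine beta-hydroxylase-derived promoter further favours expression in noradrenergic neurons. Both restrictions would have to fail, which is unlikely.

A second concern is that the 30% benchmark comes from ordinary colony animals, whereas these have had surgery and hairpin expression in a nucleus that gates REM. A shifted baseline would be shared by both sessions, but would not necessarily cancel from a percentage, since the same added minutes form a smaller fraction of a larger total. The likely error is small, however. A baseline 10% higher with an unchanged absolute gain would turn 30% into about 27%. Abolishing the effect would require REM to reach a ceiling or the circuit to be badly damaged, and neither is expected from this knockdown after four weeks of recovery.

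The twelve rats should therefore show roughly 30% more REM time after UCM871 than after vehicle, assuming the colony figure refers to the same scoring window. For illustration, 100 minutes on vehicle would become about 130 on drug. The increase should persist even where targeting and knockdown are excellent.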